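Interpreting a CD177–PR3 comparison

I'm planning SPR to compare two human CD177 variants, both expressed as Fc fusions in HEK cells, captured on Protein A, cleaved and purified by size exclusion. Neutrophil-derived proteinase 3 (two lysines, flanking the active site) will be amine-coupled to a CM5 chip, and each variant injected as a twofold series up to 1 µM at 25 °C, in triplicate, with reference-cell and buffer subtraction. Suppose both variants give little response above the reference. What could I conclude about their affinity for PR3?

A small response indicates weak binding only if the immobilised PR3 still presents its binding surface. Amine coupling uses lysines and the N-terminus, and on a lysine-rich protein it gives enough different orientations to leave some sites exposed. Mature PR3, however, has its N-terminus tucked inside the fold, leaving just the two lysines flanking the active site. Most molecules will therefore be tethered with that face towards the dextran. CD177 is bulky and binds a hydrophobic patch close by, so it could well be obstructed. Both variants would then look inactive however tightly they bind in solution, and neither replication nor reference subtraction would reveal why.

Reverse the orientation by capturing the uncleaved CD177–Fc fusions at matched levels and injecting soluble PR3, with an Fc-only reference to account for its stickiness. Include a CD177 preparation known to bind as a positive control.

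From the planned experiment, you could conclude neither that the variants bind weakly nor that their affinities are similar. Masking of PR3 by coupling would be the leading explanation.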